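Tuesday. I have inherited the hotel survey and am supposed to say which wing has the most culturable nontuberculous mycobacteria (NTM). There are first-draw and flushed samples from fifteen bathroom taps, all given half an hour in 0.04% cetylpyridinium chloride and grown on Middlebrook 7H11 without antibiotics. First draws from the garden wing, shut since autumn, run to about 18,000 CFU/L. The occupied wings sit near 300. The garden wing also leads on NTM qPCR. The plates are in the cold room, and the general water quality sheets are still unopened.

A count from this agar includes everything that outlived the detergent, and the more bacteria went in, the more non-mycobacteria come through. So my 18,000 could be over nine tenths something else, while the 300 could be mostly real. I am tempted to lean on the qPCR, but months of standing could have raised both populations, and DNA in the water cannot tell me what a colony is.

I will open those sheets and look for heterotrophic counts. Thousands per milliliter would worry me, though that is no validated cutoff.

Then I need identities. I will pick at least a tenth of each sample's colonies at random, bead-beat them and run MALDI-TOF against a mycobacterial library with a known mycobacterium as control. Anything unnamed gets stained for acid-fastness or sequenced. Each sample's count gets multiplied by its own ratio of NTM to isolates analyzed, and only then will I rank wings, showing both counts and the isolate numbers.

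If the garden figure collapses, I cannot call that wing clean, since competitors may have smothered NTM. I would mark its cultures compromised and report the qPCR beside them.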